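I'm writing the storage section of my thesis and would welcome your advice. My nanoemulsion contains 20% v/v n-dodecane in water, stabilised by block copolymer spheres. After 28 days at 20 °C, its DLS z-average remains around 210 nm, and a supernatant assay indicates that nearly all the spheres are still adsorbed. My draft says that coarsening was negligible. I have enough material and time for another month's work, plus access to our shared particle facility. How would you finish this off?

Hold back that sentence until you have seen the full size distribution. Dodecane emulsions can broaden considerably, even becoming bimodal, with almost no movement in the z-average. The adsorbed fraction can also stay high as droplets grow. Spend your month on analytical centrifugation, which separates droplets by size, whereas DLS measures them all at once.

1. Prepare replicate batches, together with a control in which squalane replaces dodecane. Keep them all at 20 °C, since warmth speeds coarsening.

2. Run each immediately and on days 7, 14, 21 and 28. Begin with droplets diluted to 1% v/v in 2 mm cells, raising the speed in stages from 500 to 4000 rpm.

3. Turn each creaming velocity v into a diameter with d = √[18ηv/(Δρa)]. Here η is the viscosity of the aqueous phase, Δρ its density difference from the droplets and a the centrifugal acceleration, all in SI units. Use 750 kg/m³ for dodecane. State that omitting the denser shell skews absolute diameters, although relative changes remain usable.

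4. Make the overlaid volume-weighted cumulative distributions your main figure. Give each distribution's mean and standard deviation, describe any coarse tail or second population, and set every change against the scatter among replicates. Pay most attention to width, which may expose ageing that the mean barely registers.

5. Compare starting and final DLS polydispersities, including those in your existing files, and search for large droplets under an optical microscope. If dodecane samples coarsen while the much less soluble squalane changes little, Ostwald ripening is the likely cause.

Should the centrifuge be unavailable, report any clear polydispersity increase as broadening. If only z-averages survive, write: "The z-average stayed constant within repeatability, but it can overlook ripening, so the degree of coarsening is unknown."

Your emulsion may yet prove stable. This behaviour is known from only a few similar copolymer systems, its cause is unsettled, and no factor converts a z-average into the true growth.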